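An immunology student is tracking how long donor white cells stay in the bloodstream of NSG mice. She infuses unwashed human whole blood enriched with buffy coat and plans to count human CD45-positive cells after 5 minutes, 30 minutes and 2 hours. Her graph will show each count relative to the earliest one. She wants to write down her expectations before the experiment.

Plan for white cell counts to rise well above the earliest reading.

1. Why is predicting an initial fall mistaken? Many cells are sequestered before 5 minutes, so the fall is over when her graph begins.

2. What should she expect at 30 minutes? Counts may be several times baseline, apparently because trapped cells rejoin the blood. Red cells tend to rise too, over 2–4 hours. Support is limited, so the magnitude is uncertain.

3. How can she check? She should sample a few mice at short intervals from 1 minute, looking for an early minimum in raw counts.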